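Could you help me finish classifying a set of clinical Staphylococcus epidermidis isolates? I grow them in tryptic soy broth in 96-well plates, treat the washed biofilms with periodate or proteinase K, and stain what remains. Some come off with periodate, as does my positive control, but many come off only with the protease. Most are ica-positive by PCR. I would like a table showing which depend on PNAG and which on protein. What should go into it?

Add a dispersin B treatment before you assign categories, and allow a category for both. This enzyme cuts the PNAG backbone. Periodate can leave PNAG-dependent biofilms attached, probably because it opens sugar rings without breaking the chain. Your protease-sensitive isolates may therefore need PNAG too, and a responsive control strain cannot exclude that.

1. Prepare replicate washed biofilms, with matched buffer wells for every treatment and known PNAG-dependent and PNAG-independent strains. Set aside isolates whose biomass is near background.
2. Apply dispersin B at 20 µg/ml for 30 minutes at 30°C.
3. In separate wells, apply 100 µg/ml proteinase K in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C.
4. Keep a parallel set in 10 mM sodium metaperiodate, 50 mM acetate, pH 4.5, for two hours at 37°C.
5. Stain with crystal violet, subtract blanks, and compute percentage removal as 100 × (1 − treated/control). Score it against replicate spread and your known strains.
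6. Test production, which PCR cannot prove. Boil equal cell amounts for five minutes in 0.5 M EDTA, digest the supernatant with proteinase K, and probe a dot blot with anti-PNAG antibody.

| Enzyme that removes the biofilm | Table entry |
|---|---|
| Dispersin B only | PNAG-dependent, whatever periodate does |
| Both | Mixed PNAG and protein |
| Proteinase K only, blot negative | Protein-dependent, PNAG-independent |
| Proteinase K only, blot positive | Protein-dependent, PNAG present without a demonstrated structural role |
| Neither | Unresolved |

If periodate works while dispersin B and the blot are negative, suspect another carbohydrate.

Labs disagree on how often periodate misses PNAG, and some find every biofilm they test sensitive. Check your collection for blot-positive isolates that withstand periodate but yield to dispersin B. Meanwhile, list your protease-only isolates as "protein contributes; PNAG undetermined, possibly mixed".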